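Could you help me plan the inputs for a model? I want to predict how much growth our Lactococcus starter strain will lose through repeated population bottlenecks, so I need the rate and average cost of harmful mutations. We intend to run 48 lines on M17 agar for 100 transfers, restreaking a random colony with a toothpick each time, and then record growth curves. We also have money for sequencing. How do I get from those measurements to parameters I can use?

Resuspend each chosen colony in full and propagate from the mixture, starting with the first transfer. A toothpick reaches only one region, and regions appear to reward different traits: endurance in the starved center and speed at the edge. Habitual center picking tends to give slower, more stress-tolerant lines, so your model would predict too much damage. Edge picking would make it too optimistic. Choosing colonies randomly prevents neither error.

1. Mark each plate before inoculating it, and use the isolated colony closest to the mark.
2. At the same colony age every time, scoop up all of it, including the rim, while avoiding its neighbors.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until dispersed. Check under a microscope, since lactococci can form chains.
4. Plate promptly, at a dilution that a pilot has shown gives well-separated colonies.
5. Periodically count viable cells per colony, N, by dilution plating. Each transfer represents about log₂N generations. Measure growth alongside the ancestor and express changes per generation.
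6. Simulate growth from one cell to N, draw one random founder, and repeat for 100 transfers, with and without mutations affecting growth. This matters because faster mutants still gain inside colonies. Beneficial mutations may be over-represented by roughly a fifth to a third, though that depends on the model and could be greater, while harmful ones are under-represented.
7. Find the mutation rates, effect sizes and beneficial fractions that reproduce your mean fitness, variance among lines and fraction of lines fitter than the ancestor.
8. Count mutations by sequencing to narrow those combinations, since several can fit equally well. Run your forecast across the whole remaining range.

The size of the picking effect in your organism is unknown, so you could not reliably subtract it afterward. If you want to measure it, carry extra center-picked and edge-picked lines and compare their growth and stress survival.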